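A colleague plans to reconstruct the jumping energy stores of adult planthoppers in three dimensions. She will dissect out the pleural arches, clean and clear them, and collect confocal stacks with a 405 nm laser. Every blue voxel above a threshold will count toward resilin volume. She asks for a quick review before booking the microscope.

The 405 nm laser also makes the chitinous cuticle of these arches glow blue, so her threshold would count cuticle as resilin. She needs a separate resilin signal. She should stain the cleaned arches overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, then clear them. The dye is imaged at 488 nm, collecting 520–580 nm, and the cuticle at 405 nm, collecting 410–465 nm. Her resilin volume should come from the stained region, with the blue outside it assigned to cuticle.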